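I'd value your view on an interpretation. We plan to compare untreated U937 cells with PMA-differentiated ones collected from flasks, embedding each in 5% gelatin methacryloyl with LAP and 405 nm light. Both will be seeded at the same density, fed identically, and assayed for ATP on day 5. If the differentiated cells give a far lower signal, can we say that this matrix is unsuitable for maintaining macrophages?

Your endpoint combines getting into the material with living in it, and the two groups make that entry in different states. Cells can lose their tolerance of a brief insult as they mature, so damage done in the first minutes may be blamed on the following days.

Your brief insult is detachment followed by radical crosslinking. In photocured PEG, THP-1 macrophages prepared on plastic can die under conditions that monocytes tolerate, perhaps from the radicals themselves. That finding isn't consistent across labs, and for U937 in gelatin it is just a reason to check. Still, you could reject a perfectly good matrix, especially as PMA also slows division and will lower total ATP on that account.

Add a group that is embedded undifferentiated and given PMA afterwards. The THP-1 treatment is 200 nM for 72 hours, followed by at least two washes, and you should confirm the dose for U937. Count live and dead cells directly on days 1, 3 and 7, and check CD11b and CD68. If entry is the trouble, the flask-differentiated cells should die early while those matured in place persist. In that case, keep the matrix and differentiate inside it.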